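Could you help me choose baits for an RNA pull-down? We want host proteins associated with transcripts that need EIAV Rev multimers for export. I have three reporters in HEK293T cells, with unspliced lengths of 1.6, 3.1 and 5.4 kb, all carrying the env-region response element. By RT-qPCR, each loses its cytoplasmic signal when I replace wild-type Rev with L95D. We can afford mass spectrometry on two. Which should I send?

Hold the samples, because none is yet shown to need multimers. Plain L95D is also defective in nuclear localization and would shut down all three regardless. I would reclassify them this way.

1. Switch to E109K, finding the residue by alignment to your strain. It localizes normally, so a defect is easier to attribute. Use lysine, since alanine leaves activity intact.
2. Verify nuclear staining, and check for reduced co-immunoprecipitation of differently tagged copies.
3. Run every reporter and a short Rev-dependent control at several doses of mutant and wild type, plus no Rev. The control should stay active with the mutant.
4. Quantify total RNA as well as both fractions. Retained RNA probably decays, so ratios can understate a defect.
5. Retest apparently unaffected reporters with L95D bearing a C-terminal SV40 nuclear localization signal, because residual E109K assembly can conceal dependence. This fusion only partly restores localization, so don't trust small reductions.

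Send baits whose deficits clearly exceed the control's. Your 5.4 kb RNA is the likeliest candidate, as longer transcripts tend to depend more on multimers, but each needs its own verdict.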